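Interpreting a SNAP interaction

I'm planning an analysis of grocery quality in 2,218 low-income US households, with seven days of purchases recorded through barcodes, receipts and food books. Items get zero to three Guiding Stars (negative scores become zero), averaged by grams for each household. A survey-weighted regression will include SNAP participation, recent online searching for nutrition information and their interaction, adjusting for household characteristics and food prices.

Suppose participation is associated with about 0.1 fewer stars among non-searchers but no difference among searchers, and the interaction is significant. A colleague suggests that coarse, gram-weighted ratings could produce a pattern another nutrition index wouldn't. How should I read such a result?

If this analysis misled me despite sound records and regression checks, I would look first at how purchases became a score, since those checks take the score for granted. Flooring at zero treats mediocre and very poor foods alike, and weighting by grams gives drinks and other watery foods considerable influence.

How much would it take to produce 0.1 star? Moving five percent of basket weight from two-star to zero-star items would do it. That is plausible, but it would usually be a real nutritional difference, such as soda replacing low-fat milk, which other indices also penalise. A general quirk of scoring would affect all four groups. To manufacture the interaction, it would have to misrank purchases specifically along SNAP lines, and differently among searchers and non-searchers. The floor could hide a gap among searchers if their baskets clustered near zero, but I would expect them to score at least as well as other households. I therefore think another index would more likely change the size and precision than the direction. Rescoring with the Healthy Eating Index, or without beverages, would answer the colleague directly.

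The other step that model checks cannot see is the move from association to cause. Households choose both to enrol and to search, and searching may reflect health concerns, internet access or resources that adjustment captures imperfectly. Such differences could plausibly contribute to a gap this small. They limit its explanation without making the observed pattern false.

I would read the result as a real, modest difference in association: among otherwise similar non-searchers, participants buy groceries rated about 0.1 star lower, while no gap is detectable among searchers. The coarse score is not a good reason to dismiss that. I would not conclude that SNAP worsens purchases or that encouraging online searches would close the gap.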